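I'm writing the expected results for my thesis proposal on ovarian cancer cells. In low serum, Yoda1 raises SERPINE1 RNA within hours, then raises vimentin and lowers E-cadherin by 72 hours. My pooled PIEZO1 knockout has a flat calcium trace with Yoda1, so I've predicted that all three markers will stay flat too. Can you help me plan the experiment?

Leave that prediction open. PIEZO1 loss frequently erases even multi-day Yoda1 effects, but early transcripts can fall away while later protein changes are only partly reversed. A trace lasting minutes cannot exclude other routes over 72 hours. The literature is split, so let your cells decide.

Run knockout and scrambled-guide cells together at least three independent times, across doses, with vehicle at each harvest. Compare baselines, genotype the pool and keep passages low. At every passage, confirm that your highest dose evokes no calcium. Include ATP and EGF as positive controls.

Most importantly, score each marker separately. Divide log(treated/vehicle) in the knockout by log(treated/vehicle) in the control to get the share retained, where zero means complete dependence. Report its uncertainty, distrust it when controls respond weakly, and test the genotype-by-treatment interaction paired by experiment. Back it up with siRNA, plus calcium chelation for SERPINE1.

Only the share that disappears belongs to PIEZO1. Budget for validated null clones, since functional cells in a pool can look like off-target activity.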